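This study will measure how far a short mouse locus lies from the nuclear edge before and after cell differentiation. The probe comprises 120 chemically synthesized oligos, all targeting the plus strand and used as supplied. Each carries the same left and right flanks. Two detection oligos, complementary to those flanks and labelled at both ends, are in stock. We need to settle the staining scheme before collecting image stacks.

We will stain with the two secondaries in stock. A pair leaves half the binding sites vacant when the probe is a PCR duplex, whose second strand displays the reverse complements of both flanks. Our oligos are unamplified single strands, so only two flank sequences exist and both have a partner. Additional complementary secondaries would gain no sites. Both cell states will receive the standard hybridization and identical imaging settings. We will then locate each spot's centre, measure its distance to the nuclear boundary and compare the states across independent cultures.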